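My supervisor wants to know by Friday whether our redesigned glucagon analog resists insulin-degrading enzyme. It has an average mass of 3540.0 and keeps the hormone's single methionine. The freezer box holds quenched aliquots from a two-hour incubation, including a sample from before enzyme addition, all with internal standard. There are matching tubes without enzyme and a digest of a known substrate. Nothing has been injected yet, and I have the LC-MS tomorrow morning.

A quick plot of the parent ion could assign a half-life to an analog that was never cut. Methionine oxidation can move close to half the peptide to other masses over an incubation this long, and all of that belongs in my uncleaved count.

I'm tempted to normalize to the tubes without enzyme, but they would miss any oxidation brought on by the enzyme stock. How often that happens is uncertain, so I need a measurement from every vial.

I'll begin with full scans at both ends of the time course. If charge 4 is abundant, I'll record 886.0, 890.0 and 894.0 for the parent and its singly and doubly oxidized forms, leaving room for earlier elution. Then I'll add their areas, divide by the internal standard, and express that ratio as a percentage of time zero. Drift that tracks oxidation would send me to an oxidized standard for response factors.

I can report resistance if the total holds, fragments are absent and the known substrate is digested. The oxidized percentage gets its own column, since potency could still suffer.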